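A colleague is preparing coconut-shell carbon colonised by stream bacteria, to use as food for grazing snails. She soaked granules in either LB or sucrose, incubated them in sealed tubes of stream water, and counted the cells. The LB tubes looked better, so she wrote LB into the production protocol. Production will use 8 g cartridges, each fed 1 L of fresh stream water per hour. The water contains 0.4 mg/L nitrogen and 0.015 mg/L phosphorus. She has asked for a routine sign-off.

I would not sign yet, because sealed tubes run out of minerals that the cartridges will keep receiving. Concentration × flow × time ÷ dry mass gives 9.6 mg nitrogen and 0.36 mg phosphorus per gram over eight days. That covers the approximately 1.2 mg and 0.26 mg required by 24 mg sucrose. At that loading per gram, firmly adsorbed sucrose could outgrow LB severalfold. Stream communities may behave differently from groundwater ones, so she should compare both feeds in running cartridges, counting attached cells near day eight, when the short-lived maximum is expected.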